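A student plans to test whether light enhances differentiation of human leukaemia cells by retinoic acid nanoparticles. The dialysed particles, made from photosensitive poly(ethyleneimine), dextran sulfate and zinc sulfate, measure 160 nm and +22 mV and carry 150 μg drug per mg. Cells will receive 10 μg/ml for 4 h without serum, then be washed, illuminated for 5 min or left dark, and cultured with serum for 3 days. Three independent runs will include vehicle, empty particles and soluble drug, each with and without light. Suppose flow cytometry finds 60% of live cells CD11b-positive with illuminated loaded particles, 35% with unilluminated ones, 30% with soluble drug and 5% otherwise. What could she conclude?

Let's work out the dose first. At 10 μg/ml and 150 μg per mg, we supply 1.5 μg/ml retinoic acid, or about 5 μM, which is ample to induce differentiation.

Could injury from the cationic polymer be masquerading as that response? Poly(ethyleneimine) can damage membranes, especially without serum, but here we have a modest dose, complexed with dextran sulfate and washed off after four hours. If carrier stress or its photoproducts induced CD11b, we would see it with empty particles, yet these stay at 5% with or without light. We are also counting live cells. To turn 35% into 60% by selective death alone, light would have to remove roughly two-thirds of the negative cells while sparing the positive ones, which is implausible without other signs of injury.

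Could light simply make cells more responsive? Soluble drug gives 30% either way, and illuminated vehicle stays at baseline, so we can set that aside.

She can conclude that light enhances differentiation by the loaded particles, as measured by CD11b, from 35% to 60%, twice the level with soluble drug as tested. This fits light-triggered release of retinoic acid, while the dark response suggests that some drug also escapes without illumination.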